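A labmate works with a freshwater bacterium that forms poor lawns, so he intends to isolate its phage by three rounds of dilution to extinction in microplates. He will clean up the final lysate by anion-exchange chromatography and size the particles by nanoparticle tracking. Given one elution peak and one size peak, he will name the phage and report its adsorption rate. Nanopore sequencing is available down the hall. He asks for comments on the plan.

The plan needs a genome count before the name. Different phages can share a size and surface charge, so single peaks cannot establish identity. Even repeated plaque picking, cesium chloride banding and electron microscopy can leave two dissimilar genomes undetected. That is known from one cyanophage stock, for unknown reasons. Whether it also happens with serial dilution on his host is something he must check.

He should sequence DNA from nuclease-treated, purified particles of the stock used for adsorption, since one column fraction represents only itself. He should assemble all clean reads de novo, inspect every viral contig, and count complete genomes with their own terminase and structural genes. Mapping the reads back can then expose a scarce member among unmapped reads, or merged relatives as consistently mixed bases beyond ordinary sequencing error.

If several genomes appear, he should use primers specific to each on endpoint-well lysates, standing in for plaques, and on uninfected host. Further dilution may not separate them. I would approve the name once one genome explains the viral reads without consistently mixed bases. Until then, the adsorption rate describes the stock.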